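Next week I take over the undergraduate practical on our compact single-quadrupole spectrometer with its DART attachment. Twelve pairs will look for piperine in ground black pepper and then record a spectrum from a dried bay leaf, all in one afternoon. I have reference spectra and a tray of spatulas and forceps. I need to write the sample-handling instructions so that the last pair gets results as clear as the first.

Pepper can blow into this inlet as into any other, and bay held bare can scorch and scatter bits, leaving carryover for later students. I'll have everyone fold filter paper twice and fill the cone's tip with 20 mg of pepper or 10 mg of bay. Clamped shut, with its tip centred in the stream, it releases analytes and keeps the solids. We'll start with half-minute helium exposures at 200 °C and 350 °C respectively. These settings may not transfer, so I'll rehearse first, checking signal strength and empty-cone blanks.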